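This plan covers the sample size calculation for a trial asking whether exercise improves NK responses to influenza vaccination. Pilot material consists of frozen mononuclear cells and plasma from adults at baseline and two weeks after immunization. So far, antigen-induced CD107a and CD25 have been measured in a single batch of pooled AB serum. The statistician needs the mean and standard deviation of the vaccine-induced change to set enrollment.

We will not base enrollment on those markers. Existing IgG in the pool sustains both across visits, and CD25 tracks antibody and type I interferon rather than IL-2.

We will instead derive two sets of background-corrected, post-minus-pre differences. Cellular estimates will come from IFN-γ in one serum batch, with and without protein G depletion, within cytomegalovirus strata. Antibody estimates will come from CD107a on baseline cells exposed to each donor's paired plasmas, by vaccine type.

Published findings are inconsistent, so the analyst must verify both effects locally, including any CD107a gain after intramuscular dosing, before fixing enrollment.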